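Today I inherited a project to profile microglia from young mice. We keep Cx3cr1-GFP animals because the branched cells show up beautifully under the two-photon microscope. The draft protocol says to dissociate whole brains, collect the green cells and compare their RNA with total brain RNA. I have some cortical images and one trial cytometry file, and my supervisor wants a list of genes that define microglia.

In those images I recognise microglia by their branches, but the sorter will see only brightness. Cx3cr1 also labels monocytes and meningeal and perivascular macrophages. Subtracting a monocyte profile would leave the macrophages, just as subtracting midline from a fly btl sort leaves amnioserosa, lateral ectoderm and endoderm mixed with trachea.

My first job is therefore an inventory. I will image complete sections at high gain at our collection age, including meninges and choroid plexus. Then I will try three gates and run qPCR against total brain for P2ry12, Mrc1, Ccr2 and neuronal Snap25, adding markers for anything else that glows.

An exclusive marker should rise by about p/f, its cells' RNA share after sorting over their share before. Markers are imperfect, so I will compare ratios without quoting a purity. Residual Snap25 would prompt tighter gating. If Mrc1 climbs alongside P2ry12, I need a second label, perhaps TMEM119, with its own validation.

I cannot yet say how large the admixture is. Until I can, these are GFP-positive cells, and candidates need staining.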